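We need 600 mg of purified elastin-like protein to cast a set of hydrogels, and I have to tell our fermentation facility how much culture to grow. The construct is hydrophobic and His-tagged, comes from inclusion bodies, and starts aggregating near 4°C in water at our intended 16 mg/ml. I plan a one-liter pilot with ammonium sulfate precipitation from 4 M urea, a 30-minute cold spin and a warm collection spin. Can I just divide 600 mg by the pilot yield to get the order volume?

The division is fine, but settle the cold-spin time first, because it could change the yield you divide by.

An ELP passes through its transition over a range of temperatures, so one that starts aggregating near 4°C can remain mostly in the cold supernatant while losing more the longer it spins. This is known for His-tagged ELP[V2Y-45] above 10 mg/ml in water, where 30 minutes can cost about a third and 2 minutes can halve that loss. Your protein runs the same risk, though the amounts may differ. Your planned pilot could thus lead you to order more culture than necessary.

1. Precipitate with 0.4 M ammonium sulfate, and spin for 20 minutes at 25°C and 17,000 g.
2. Take up the pellet in 4°C water at 7.5 ml per gram, and divide it into two equal portions.
3. In a pre-chilled rotor at 4°C and 17,000 g, spin one portion for 2 minutes and the other for 30. Keep both pellets.
4. Measure each sample's temperature immediately. Warming may drive much of any extra loss, so improve cooling if you find it.
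5. Hold both supernatants at room temperature for 30 minutes, then collect the product with a full 20-minute spin at 25°C and 17,000 g.
6. Quantify the product, and examine it on a gel alongside volume-matched cold pellets and supernatants. It is not established whether the shorter spin sacrifices purity.

If both cold pellets contain similar, substantial amounts of ELP, try re-extracting them in cold water before fixing your yield.

Each portion represents half a liter, so double its product mass to get milligrams per liter. Choose the shortest spin that meets your purity requirement, divide 600 mg by that yield, and order that volume plus your normal margin for scale-up.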